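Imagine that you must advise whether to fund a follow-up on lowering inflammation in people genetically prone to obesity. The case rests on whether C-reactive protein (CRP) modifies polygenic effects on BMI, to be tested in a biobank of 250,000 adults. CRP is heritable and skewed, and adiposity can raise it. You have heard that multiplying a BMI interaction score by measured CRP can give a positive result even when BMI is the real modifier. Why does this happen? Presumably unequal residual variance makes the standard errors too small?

**1. Are faulty standard errors the explanation?**

No. The reversal follows directly from algebra. If BMI modifies genetic effects on CRP, then CRP includes g×BMI for some genetic value g. A score assembled from variant-by-CRP effects picks up g. Its product with CRP therefore includes roughly g²×BMI, which really does covary with BMI. Expect persistent false positives if the reverse interaction supplies around a tenth of CRP's variance. Since the covariance is real, there is little reason to hope that sandwich estimators would remove it. Residual variance that depends strongly on the exposure is a separate source of false positives for continuous outcomes.

**2. Which analysis should inform the funding decision?**

Build the product from CRP's additive polygenic score. This excludes g×BMI and also prevents the false positives caused by exposure-dependent variance.

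Use four-fifths of the biobank for a variant-by-CRP scan of BMI and an additive scan of CRP. In the last fifth, calculate BMI's additive and interaction scores, S_add and S_int, along with S_CRP. Then test the product in:

BMI ~ S_add + CRP + S_int + S_int×S_CRP + covariates

Next, make CRP the outcome and BMI the exposure, and redo both scans and the test. Correct for both directions and for any other markers examined.

**3. Would a hit for CRP as modifier, with none for BMI, justify the follow-up?**

It would favour that direction without establishing it, since the reverse test might simply be insensitive. CRP's skew and a possibly weak score could also affect performance. Simulate traits on the biobank's genotypes with no interaction, with a realistic interaction each way in turn, and with both together. Match heritabilities, correlation, skew and residual variance, and run both kinds of product in both directions.

Count the hit in favour of funding only if the score-based test shows about 5% false positives and useful power each way. Otherwise, advise against funding on this evidence.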